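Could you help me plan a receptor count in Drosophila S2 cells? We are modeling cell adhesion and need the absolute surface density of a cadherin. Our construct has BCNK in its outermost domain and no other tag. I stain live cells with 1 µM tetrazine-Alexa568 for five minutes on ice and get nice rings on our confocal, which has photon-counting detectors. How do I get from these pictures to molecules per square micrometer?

Your biggest unknown is the share of cadherins that picked up dye. Solution rate constants won't tell you, because labeling on live cells surges for a minute or two and then merely creeps upward. Nice rings can represent a fifth of the molecules or fewer. That estimate rests on little evidence, and other groups' results are mixed, so test it in your insect cells as follows.

1. Fuse eGFP to the cytoplasmic tail. This matters most, because it gives you a count that doesn't depend on the reaction.
2. Pre-chill the cells and stain with about 1.5 µM dye for five minutes on ice to limit uptake. Inspect their shape, since damage can appear above roughly 1.6 µM. Doubling the dye won't double the yield, and longer or warmer staining is unlikely to finish the job. Don't read a flattening signal as full labeling.
3. Incubate some dye with a 500-fold excess of BCNK for 30 minutes. Unreacted tetrazine would quench your standard.
4. Run fluorescence correlation spectroscopy on that solution and on soluble eGFP, using your imaging settings. For each, divide count rate by particle number to get brightness B.
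5. Image 15-40 cells through their equators, staying below detector saturation. Draw one membrane mask per cell and use it for both colors.
6. Work out N = mean counts / (pixel dwell time × B). Divide the green number by 0.8 to include dark eGFP, and call the result T.
7. Your labeled share is N(dye)/T. Your density is T/(πw₀z₀), with w₀ and z₀ being the lateral and axial radii of the focus.
8. Make sure cells without BCNK barely stain, and that weak and strong expressers give the same share.

While you are cloning, you can multiply dye density by about five for planning with the step 2 recipe, or by more for a poorly reacting site. Put only measured values into your model, and recalibrate if you move the site, add a binding partner or switch dyes.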